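A hasty reader of recordings from the chloride channel mutant Y512A would assign every brief closure to its fast gate, since its slow gate is supposedly held open. In fact the slow gate still closes, making the fast one seem more reluctant to open than it is.

Similarly, a fluorescent reporter with one crucial splice-site base changed can still light many cells, probably because good neighbouring sequence preserves some splicing and many plasmid copies amplify it. In both cases, something called disabled works well enough to show.

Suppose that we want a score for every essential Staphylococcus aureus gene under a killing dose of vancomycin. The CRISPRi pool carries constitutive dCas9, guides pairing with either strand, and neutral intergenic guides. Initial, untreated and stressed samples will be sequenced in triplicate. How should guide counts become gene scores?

The counterpart of both mutants is the template-strand guide, reputedly inactive but mildly repressive. Ribosomal genes feel even this small reduction, and cannot sustain their strong guides at all. Although neither analogy gives the direction, mild ribosomal knockdown is known to favour survival. Discarding weak guides would lose these hits, and using them as controls would inflate the baseline.

Calculate log2(stressed/untreated), keeping the strands apart and taking intergenic guides as the null. Use coding-strand guides wherever at least two have adequate untreated counts. Where they have dropped out, score template-strand guides as labelled partial loss-of-function alleles, and plot them by functional class. Report flat scores as inconclusive.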